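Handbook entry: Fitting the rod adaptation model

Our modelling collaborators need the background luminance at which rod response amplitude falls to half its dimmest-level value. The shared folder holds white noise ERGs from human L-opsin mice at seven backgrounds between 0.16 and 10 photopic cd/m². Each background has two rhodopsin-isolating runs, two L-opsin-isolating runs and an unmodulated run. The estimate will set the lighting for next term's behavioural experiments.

1. Cross-correlate all runs with pigment excitation. An individual LED may run in counterphase and give the wrong sign.
2. Check repeats against each other and the processed unmodulated run, because reproducibility can vanish around 2.5 cd/m².
3. Decide which backgrounds qualify before extracting amplitudes. This matters most. Use signed correlation to compare each rhodopsin trace with the dimmest one and with its L-opsin partner multiplied by −1. From about 2.5 to 10 cd/m², expect an upside-down cone waveform of nearly full size. Automatic peak picking would count it as rod activity, creating a false plateau or rebound that biases the fitted half-amplitude luminance.
4. Fit only rod-shaped levels, measuring N1 from the first 6 ms baseline and P1 from N1. If these levels do not bracket the halfway point, record more backgrounds to avoid extrapolating.
5. Send inverted traces in their own file. Flipping them or substituting zeros would also distort the fit.
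6. Tell the collaborators where our waveforms change, if they do. Other labs report mixed results, so the boundary needs local confirmation.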